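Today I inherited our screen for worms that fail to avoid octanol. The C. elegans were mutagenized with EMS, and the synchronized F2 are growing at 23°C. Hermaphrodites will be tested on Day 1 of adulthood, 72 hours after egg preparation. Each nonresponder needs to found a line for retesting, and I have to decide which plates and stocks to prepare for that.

Picking each hit onto its own seeded plate to self is the obvious route. Would anything spoil it? Recovery gets difficult when selection falls around Day 4, once self-sperm are largely spent. In that case I would give 25 µM FUdR from 48 to 72 hours, withdraw it, and later add young males, since the pulse can improve on mating alone. My hits will be Day 1 adults with plenty of their own sperm. I will prepare ordinary drug-free plates, let each hit self, and retest its offspring.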